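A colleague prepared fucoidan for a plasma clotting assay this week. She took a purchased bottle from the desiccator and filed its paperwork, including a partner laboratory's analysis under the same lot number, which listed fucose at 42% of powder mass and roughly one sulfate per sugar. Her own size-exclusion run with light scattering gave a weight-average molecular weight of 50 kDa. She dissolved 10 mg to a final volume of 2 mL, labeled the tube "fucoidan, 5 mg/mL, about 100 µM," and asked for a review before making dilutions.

Accept the stock and proceed with the assay. Her calculation is correct, and she has good grounds for the name on the tube.

A review should halt this kind of work when the only evidence for a purchased fucoidan is its label, its molecular weight or general carbohydrate bands in the infrared. A powder can offer all of these without containing detectable fucoidan, and its calculated molarity would then describe the wrong substance. Here, the partner laboratory measured substantial fucose and sulfate under the same lot number. An independently characterized lot needs no repeat testing, so the remaining work is routine.

1. Record the supplier and lot number in the notebook, with references to the composition report and her size measurement.

2. Keep the conversion as written. Ten milligrams in 2 mL is 5 g/L, and dividing by 50,000 g/mol gives 100 µM. The word "about" is appropriate because the chains vary in length and the powder holds some moisture. Mass concentration should remain the primary unit.

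3. Make sure the stock has fully dissolved, then dilute it in the assay buffer. Adding 100 µL of stock to 900 µL of buffer gives 500 µg/mL, or about 10 µM, from which she can make a twofold series.

4. Add the same volume of each dilution to the plasma. Run replicates, a buffer-only control and the laboratory's usual positive control.

5. Plot clotting time against the final concentration in the assay. In the write-up, call the material fucoidan and give its lot, composition and weight-average molecular weight.

Known composition does not guarantee that this preparation will prolong clotting, which is what the assay is there to find out. If the response is weak and the controls behave properly, she should report weak activity for this fucoidan under these conditions.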